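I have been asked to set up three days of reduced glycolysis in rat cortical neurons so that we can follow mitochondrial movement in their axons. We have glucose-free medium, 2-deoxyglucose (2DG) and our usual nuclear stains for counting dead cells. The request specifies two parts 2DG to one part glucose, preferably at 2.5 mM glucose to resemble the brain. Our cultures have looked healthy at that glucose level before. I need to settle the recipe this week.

The request works out to 2.5 mM glucose with 5 mM 2DG. That sounds mild, but at 1:2, neuronal death tends to rise as both sugars fall. Our healthy cultures do not reassure me, because glucose that suffices alone can become inadequate with a competitor present.

Simple competition gives flux as v = Vmax × G / (Km + G + Km × D/Ki), where G is glucose, D is 2DG, and Km and Ki are their half-saturation constants. Shrinking G and D together leaves the lone Km unchanged, so flux drops. Transporter Km values are millimolar, so I cannot neglect that term. A small supply also runs out sooner. This explanation is plausible, though untested.

First I will run glucose alone at 10, 5, 2.5 and 1 mM for the full three days. Alongside, I will pair those levels with 20, 10, 5 and 2 mM 2DG. This second series matters most, and I expect the best survival at 10/20 mM. Each mixture gets a control with identical glucose and mannitol in place of 2DG, to match osmolarity.

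I will divide propidium iodide-positive nuclei by Hoechst-positive nuclei and compare each mixture with its own control across independent dissections. Then I will take a mixture with no excess death and follow it for four days to give us a margin. If neurons die, I will try more glucose, since diluting both sugars would probably make matters worse.

Finally, I will check that this exact mixture lowers NADH/NAD+ after about two hours. Surviving cells may be well inhibited, but I need to show it.

The 10/20 mM starting point rests on limited evidence from mouse hippocampal cultures, so our own titration must decide the rat recipe. I will repeat it if we change density, volume, glial content or alternative fuels.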